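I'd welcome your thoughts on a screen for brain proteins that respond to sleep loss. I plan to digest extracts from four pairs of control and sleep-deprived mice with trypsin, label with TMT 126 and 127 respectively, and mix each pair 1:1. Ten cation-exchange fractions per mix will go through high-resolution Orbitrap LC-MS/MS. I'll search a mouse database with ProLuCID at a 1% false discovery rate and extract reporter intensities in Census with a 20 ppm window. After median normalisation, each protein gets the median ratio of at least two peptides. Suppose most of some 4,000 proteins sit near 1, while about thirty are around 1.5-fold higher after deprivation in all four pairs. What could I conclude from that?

The pattern is what you would expect from a well-behaved comparison with a small set of responding proteins. Most of the 4,000 ratios sit near 1, giving you a direct view of the background scatter. Provided that scatter is well below 1.5-fold, a rise of that size in four independent pairs is hard to explain by chance.

Could the choice of ProLuCID and Census produce it? The software would have to favour 127 over 126 by 50% for particular proteins, repeatedly. The two labelled forms of a peptide are fragmented together and identified from the same spectrum, so the search engine cannot identify one treatment more successfully than the other. Their reporters are about 1 Da apart, while a 20 ppm window is only about 0.0025 Da at that mass, making extraction straightforward on an Orbitrap. Any general channel imbalance is removed by normalisation, and using at least two peptides limits the influence of a stray misassignment. Another pipeline might change a few borderline entries or shift the ratios slightly, but it would be reading the same reporter peaks and should recover essentially the same set.

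The size of the effect is, if anything, conservative. Co-isolated peptides from the unchanged majority pull TMT ratios towards 1, although your fractionation reduces this. The 1% false discovery rate applies to identifications, so rank the changes using a moderated test on the four log ratios with multiple-testing correction.

You could conclude that deprivation leaves most of the measured brain proteome largely unchanged, while about thirty proteins are reproducibly more abundant, by roughly 1.5-fold or somewhat more. Those are sound hits for a screen and good candidates for follow-up on their role in the response to sleep loss.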